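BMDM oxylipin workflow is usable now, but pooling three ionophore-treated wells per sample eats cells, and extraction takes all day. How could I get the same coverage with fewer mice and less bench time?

I'd first get more of each sample onto the column, then move extraction to a 96-well plate. If you currently reconstitute in 100 µL and inject 5, using 40 µL and injecting 10 puts five times as much on the column, more than replacing the pooling. Check early peak shapes and ion suppression, and use low-volume inserts.

Stimulate one well in 0.5 to 1 mL and stop with two volumes of cold methanol containing internal standards. Freeze at minus 80°C until you have a batch. Spin, dilute to below 15% methanol, acidify just before loading onto a 10 to 30 mg polymeric reversed-phase plate, wash, and elute in about 0.5 mL of methanol. Small eluates save much of the drying time. Online SPE is quicker still if your facility has it.

To save mice, harvest femurs, tibias and hips, and freeze spare marrow in 90% serum with 10% DMSO. One mouse usually yields several tens of millions of macrophages, although repeat thaws still count as one biological replicate.

Brief ionophore can be a weak trigger in BMDMs. If single wells fall short, try 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours at 37°C in PBS with 1 mM calcium chloride, which can give more COX and LOX products. The gain varies between labs, so check it against ionophore and a broth control. Priming with 100 ng/mL LPS for 3 to 4 hours boosts prostanoids. Either changes the biology you are measuring.

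Before switching, compare single wells with your three-well pool from the same preparation. Judge by the weakest analytes you care about, since those will disappear first.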